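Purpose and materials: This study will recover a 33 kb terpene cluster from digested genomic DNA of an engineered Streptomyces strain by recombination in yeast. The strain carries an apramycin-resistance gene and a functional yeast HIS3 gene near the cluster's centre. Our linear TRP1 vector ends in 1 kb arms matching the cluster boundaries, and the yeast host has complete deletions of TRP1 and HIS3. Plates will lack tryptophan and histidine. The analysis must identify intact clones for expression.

Design assessment: Long-arm vectors usually give mostly empty clones when end joining alone produces a plasmid that supports growth. In that case, the arms should flank an ADH1 promoter–URA3 cassette, opened between promoter and gene, so that 5-fluoroorotic acid eliminates reclosures. Here the target itself supplies HIS3. A cell with only reclosed vector cannot grow without histidine, so we will use the existing vector unchanged.

Controls: Linear vector without genomic DNA should give no colonies on the double-dropout medium. Growth would prompt a check of the plates and host. A circular TRP1 plasmid, plated with histidine supplied, will confirm that the spheroplasts are competent.

Scoring: We will test colonies by PCR at both vector junctions and one central site, since growth shows only that the markers are present. Plasmids passing all three tests will be recovered in E. coli and compared with the predicted restriction map.

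Reporting: We will give the numbers screened, PCR-positive and confirmed by digestion. Only confirmed plasmids will proceed to expression.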